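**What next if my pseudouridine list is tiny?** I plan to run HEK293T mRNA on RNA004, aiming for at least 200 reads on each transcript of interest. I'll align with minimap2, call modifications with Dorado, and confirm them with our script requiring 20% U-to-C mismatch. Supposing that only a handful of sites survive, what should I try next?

**Best answer:** Most people would blame depth, but 200 reads is ample for measuring a fraction near 20%.

I'd look at what your script accepts as confirmation. It recognises the target by the trouble it causes the reader. Whenever detection relies on a side effect like that, improving the reader can erase the evidence while leaving the target untouched, and collecting more data won't bring it back.

Pseudouridine often made RNA002 report a C. With RNA004 it can be read as U nearly every time, even at a fully modified position. Your script would then discard good Dorado calls, and you might conclude that these transcripts are barely modified. Relaxing the cutoff to 10% can still lose them.

So the next thing to try is the same data with no mismatch requirement. Exclude genomic variants, and count only reference-matching reads classified as modified or canonical, with a minimum of 20. Leave C calls out, since they may come from variants or mismapping. From each site's modified fraction, subtract the false-positive rate of the same 9-mer in unmodified in vitro transcripts, processed identically. Keep sites at 20% or above, and call them high confidence only with outside support, such as chemical mapping in HEK293T.

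Not every lab sees the same loss of miscalls, so test a few of your contexts as modified and unmodified oligos. If this is the explanation, the modified ones should give strong Dorado calls with little mismatch.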